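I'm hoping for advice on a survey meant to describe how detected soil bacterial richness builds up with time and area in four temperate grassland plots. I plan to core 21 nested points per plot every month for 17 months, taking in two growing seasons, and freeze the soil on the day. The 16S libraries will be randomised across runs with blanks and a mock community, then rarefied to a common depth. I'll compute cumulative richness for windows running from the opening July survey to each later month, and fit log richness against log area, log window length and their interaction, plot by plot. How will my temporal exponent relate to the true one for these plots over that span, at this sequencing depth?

A soil bacterium experiences drying, rewetting and changing root inputs through the year, but its DNA remains detectable whether it is growing or dormant. Coring may alter its activity within minutes, yet a few cool hours before freezing should barely change which taxa are detected. Dormant cells and relic DNA soften seasonal turnover, but both belong to the detected richness being described.

The common July start deserves more thought, because short windows contain only summer while longer ones add other seasons. An unusual opening survey also has the most leverage on a logarithmic fit. Roughly, a 10% anomaly in the first point alone would shift the slope across 17 windows by 0.02, against a plausible exponent of a few tenths. Serious distortion would require a large seasonal swing in richness or replacement rate. That is unlikely in a persistent grassland soil community, where each survey also adds rare taxa through further sampling.

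The fitted exponent should therefore lie close to the true one for detected richness in these plots, over this span and at this depth, and should be positive and well below one. Because the model includes an interaction, it should be reported at a stated area. Averaging windows over all possible starting months would check the July effect without more sampling, and should change little.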